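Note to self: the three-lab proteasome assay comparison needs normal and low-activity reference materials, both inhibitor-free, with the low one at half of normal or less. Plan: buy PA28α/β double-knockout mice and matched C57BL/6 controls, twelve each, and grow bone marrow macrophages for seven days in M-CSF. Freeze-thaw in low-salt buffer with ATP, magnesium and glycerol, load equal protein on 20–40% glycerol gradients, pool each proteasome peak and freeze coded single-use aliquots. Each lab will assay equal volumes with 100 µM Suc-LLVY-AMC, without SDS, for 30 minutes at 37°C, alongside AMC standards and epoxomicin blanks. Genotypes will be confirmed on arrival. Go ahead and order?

The low material must lose at least half its Suc-LLVY-AMC activity, so PA28αβ would have to account for at least half the signal in the normal pool. Its reputation as a powerful activator comes from adding it to purified, latent 20S proteasomes. Those particles have mostly closed gates and no other activator, so opening them produces a large increase in peptide cleavage.

The proposed extract has a different baseline. ATP, magnesium and glycerol preserve 26S proteasomes, whose 19S regulators already open the gate. These complexes are likely to supply much of the activity in the pooled peak, and the knockout retains both the 19S regulator and the catalytic subunits. Removing PA28αβ therefore subtracts only its contribution from an already active mixture. The macrophages are also grown without interferon gamma, which would otherwise increase PA28 abundance.

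Some details do favor a difference. Macrophages express PA28 without stimulation, low salt helps it remain bound, and omitting SDS avoids artificially opening the knockout's free 20S particles. These conditions preserve whatever difference exists, but they do not make it twofold. Reports on the effect of losing PA28αβ are mixed, but there is a substantial risk of buying 24 mice and obtaining two materials with similar activity. Genotyping excludes the wrong animals, epoxomicin blanks account for other proteases, and AMC standards align the instruments, but none of them widens that separation.

The comparison itself needs only two inhibitor-free materials with reliably different activities. Because each laboratory assays equal volumes, a lower proteasome concentration supplies that difference directly. Nothing in the stated purpose requires lower activity per proteasome or a genetic cause. Dilution also lets the ratio be chosen, and using the same buffer keeps glycerol and ATP from becoming additional variables.

Do not order the knockouts. Prepare one wild-type pool and dilute part to about one third in matching gradient buffer. Assay a thawed aliquot of each before coding the batch. If the low material reads at half of normal or less and clearly above the blank, distribute it; otherwise, adjust the dilution.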